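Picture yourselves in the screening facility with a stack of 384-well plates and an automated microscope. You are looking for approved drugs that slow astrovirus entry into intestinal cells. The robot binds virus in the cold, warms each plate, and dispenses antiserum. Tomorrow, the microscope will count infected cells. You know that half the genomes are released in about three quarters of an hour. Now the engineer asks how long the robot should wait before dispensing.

Resistance to antibody can appear long after genome release, even though uptake comes first. Tell the engineer twenty minutes, and your controls may be nearly empty. Astrovirus can need two hours for half-escape from serum, while metapneumovirus can need under ten minutes. Those are only rough guides.

So run drug-free plates first, with the screen's exact virus, cells and serum treatment. Stagger additions from zero through five minutes and out to four hours. Divide each count by its serum-free control, check that you start near zero, and program the time where you cross one half.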